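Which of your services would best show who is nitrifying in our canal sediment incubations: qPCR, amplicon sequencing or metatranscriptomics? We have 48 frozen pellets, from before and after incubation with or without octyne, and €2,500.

qPCR is the best fit. It shows which ammonia oxidizers multiplied during incubation and whether octyne stopped them, and it is the likeliest to cover all 48 pellets within €2,500, subject to a quote that includes extraction.

I would set up the order this way:

1. Extract DNA from all pellets by one method, typically from 0.25 to 0.5 g each, with extraction blanks. Keep any spare material frozen.
2. Quantify archaeal, betaproteobacterial and comammox amoA. Comammox is often abundant in freshwater sediment and is missed by the standard bacterial assay. Triplicates come to 432 reactions before standards and controls, so if money is tight, use technical duplicates and keep every biological replicate.
3. Request a dilution or spike test for inhibition, since humic substances can depress counts, along with efficiencies and quantification limits.
4. Compare changes in copies per gram of dry sediment with nitrite plus nitrate production. Bacterial amoA rising only without octyne implicates bacteria, while archaeal amoA rising alongside continued nitrification under octyne suggests archaea, provided bacterial and comammox counts stay flat.
5. Check each site or depth for bacterial amoA growth under octyne, since a standard dose can leave bacteria substantially active in sediment. If they grew, treat the octyne-resistant rate as an upper bound on archaeal activity, or estimate the degree of inhibition by fitting nitrate and gene counts together.

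The main limitation is that cells can nitrify without dividing. If your incubations lasted only a few days, counts may barely move, and qPCR will show which groups were present without confirming that octyne worked. In that case, report rates as octyne-sensitive and octyne-resistant, noting that the latter may include bacteria.

Amplicon sequencing is better if you need lineage names, and any remaining money could go toward amoA amplicons from 8 to 12 of the same extracts. It gives only relative abundances, and general 16S sequencing cannot separate comammox from other Nitrospira.

Metatranscriptomics gets closer to activity, but your budget would cover only a handful of samples. If the incubations were short and the pellets were flash frozen and kept at −80 °C, amoA RT-qPCR on a subset is the cheaper route. Decide that before extraction, so RNA and DNA can be recovered together.

Ship the pellets on dry ice, with a sheet listing treatment, time point, mass and water content.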